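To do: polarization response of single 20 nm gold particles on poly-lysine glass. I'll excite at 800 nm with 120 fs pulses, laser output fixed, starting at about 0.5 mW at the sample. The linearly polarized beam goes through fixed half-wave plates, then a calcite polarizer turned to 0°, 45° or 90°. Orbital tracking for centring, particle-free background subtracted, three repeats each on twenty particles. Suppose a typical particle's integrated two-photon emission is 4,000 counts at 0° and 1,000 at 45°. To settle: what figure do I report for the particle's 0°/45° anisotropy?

Let's sit on the particle and ask what light arrives. The beam is already linearly polarized, and fixed half-wave plates leave it linear in one fixed direction. The calcite polarizer passes only the component along its own axis, so turning it changes our power as well as our field direction.

If the incoming polarization lies along 0°, as we would get by maximizing transmission there, the power follows cos²θ. We receive 0.5 mW at 0°, 0.25 mW at 45° and almost nothing at 90°. Two-photon emission goes as power squared, so even a perfectly isotropic particle gives 4,000 counts, then 1,000, then about zero. That accounts for the entire observed difference. Subtracting background cannot remove a multiplicative factor, and all twenty particles share it.

Could we instead be changing as we sit in the beam? A 20 nm gold sphere absorbs weakly at 800 nm, far from its resonance near 520 nm. With a typical 80 MHz source and a tight focus, we warm by very roughly ten kelvin per pulse and cool before the next. Reshaping is therefore an unlikely explanation for a fourfold drop, and returning to 0° would check it. At 90°, however, tracking will have almost no signal to follow.

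So we should not report 4, or the equivalent contrast of 0.6, as the particle's anisotropy. The power-corrected ratio is (4,000/1,000) × (0.25/0.5)², which is about 1, meaning no detectable anisotropy between these angles. That figure assumes the input is aligned with 0°, so we confirm it by measuring power at the sample at each setting. For the real measurement, we fix the polarizer, rotate a half-wave plate after it through 0°, 22.5° and 45°, and check that the power at the sample stays equal.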